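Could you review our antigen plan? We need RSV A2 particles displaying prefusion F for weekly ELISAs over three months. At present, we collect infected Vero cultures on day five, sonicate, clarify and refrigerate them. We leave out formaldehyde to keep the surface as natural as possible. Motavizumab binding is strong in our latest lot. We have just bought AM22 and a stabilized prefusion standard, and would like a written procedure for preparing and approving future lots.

Switch to a timed, gentle harvest, and fix it the same day with an intermediate concentration of formaldehyde. Untreated F refolds irreversibly. Sonicated A2 may contain little prefusion F from the outset, and almost none survives three days of refrigeration. Motavizumab hides this loss because it binds both conformations.

1. Set up the assay before harvesting. Use a capture antibody that blocks neither AM22 nor motavizumab, and titrate samples beside the standard. For each detector, select an absorbance in the linear range. Multiply the standard concentration at that absorbance by the sample's dilution factor at the same absorbance. Divide the AM22 result by the motavizumab result to get the relative prefusion level.

2. Use this ratio to choose a harvest time, starting around 60 hours after infection. Scrape and clarify cold, omit sonication, and measure at once. Any unfixed material must be used that day.

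3. Divide the fresh harvest among a formaldehyde series and an untreated control, and hold at room temperature for 12–24 hours. Cover 0.016–0.18%, including 0.05% and a point beyond each end. Expect continued decay at about 0.01% or less, and little binding by either antibody at about 0.27% or more.

4. Choose the middle of the range giving both a high ratio and retained total F. Record whether your percentages refer to formaldehyde or formalin.

5. Dialyze into 550 mM sodium chloride, since low ionic strength may trigger refolding. Store aliquots at −80 °C, and verify inactivation separately.

6. Compare fresh, aged and fixed aliquots over your three months. If only AM22 binding falls, and it still detects the standard, the conformation has changed. If both signals fall, investigate overfixation, antigen loss or failed capture.

The suggested window rests on one laboratory's unreplicated screen, so let your own series decide. The ratio says nothing about infectivity or vaccine safety.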